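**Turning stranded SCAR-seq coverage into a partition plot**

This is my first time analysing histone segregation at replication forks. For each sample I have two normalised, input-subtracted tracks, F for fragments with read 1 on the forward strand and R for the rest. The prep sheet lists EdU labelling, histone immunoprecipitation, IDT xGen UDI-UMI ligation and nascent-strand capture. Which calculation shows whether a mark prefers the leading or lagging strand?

**Top answer:** For your prep, compute **(R − F)/(R + F)** per window, unless your software has already switched the tracks. Leading preference then appears below zero left of initiation zones and above zero to their right.

You will often see F − R as the numerator, but xGen UDI-UMI libraries are described as reporting the complement of nascent DNA, which turns that version upside down without any warning.

This behaviour is thinly documented and should not be assumed for other UMI adapters. Verify it by treating a known control identically: H4K20me2 in MCM2-2A cells should show strong leading preference.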